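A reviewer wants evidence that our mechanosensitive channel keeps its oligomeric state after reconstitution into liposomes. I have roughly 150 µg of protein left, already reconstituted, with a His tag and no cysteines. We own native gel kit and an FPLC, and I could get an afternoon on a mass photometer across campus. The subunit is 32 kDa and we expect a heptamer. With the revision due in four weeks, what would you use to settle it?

I'd crosslink the channel in the intact liposomes, then use mass photometry as an independent check. Crosslinking captures the state in the bilayer, which is what the reviewer is asking about.

Using about 2 µg per reaction in HEPES or phosphate, try 0, 0.1, 0.5 and 2 mM DSS for 30 minutes at room temperature. Quench with 50 mM Tris, run a gradient SDS gel and silver stain or blot for His. Look for seven rungs ending near 224 kDa. Include a sample dissolved in SDS before crosslinking, which should stay monomeric. If the ladder stalls, try 0.05-0.1% glutaraldehyde.

Next, solubilise about 50 µg in your purification detergent and remove lipid on a small Superose 6 or Superdex 200 column. Measure the peak by mass photometry at 10-20 nM, with and without prior crosslinking. Dilute immediately beforehand and bring matched buffer blanks, since micelles give background. Bound detergent adds mass, so this shows a uniform oligomer but may not distinguish six subunits from seven. The ladder supplies that count.

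If micelles swamp the signal, use blue native PAGE, ideally beside any protein saved before reconstitution. Crosslink this week, book the photometer for next week and keep half your sample for repeats.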